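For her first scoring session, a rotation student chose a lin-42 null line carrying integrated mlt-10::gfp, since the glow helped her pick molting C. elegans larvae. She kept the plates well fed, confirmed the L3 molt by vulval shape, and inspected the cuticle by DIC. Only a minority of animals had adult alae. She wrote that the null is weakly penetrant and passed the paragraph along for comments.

Every animal she scored carried mlt-10::gfp. This multicopy reporter can remove precocious alae from roughly three quarters of lin-42 nulls, so her frequency cannot be assigned to the mutation alone. She should raise marked and unmarked nulls side by side, stage them identically, and classify alae as absent, partial or complete in at least 20 each. Fisher's exact test on the any-alae and complete-alae fractions will expose gross suppression. Evidence is limited to one allele, making her own comparison important. The paragraph should give the unmarked value as the null's penetrance.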